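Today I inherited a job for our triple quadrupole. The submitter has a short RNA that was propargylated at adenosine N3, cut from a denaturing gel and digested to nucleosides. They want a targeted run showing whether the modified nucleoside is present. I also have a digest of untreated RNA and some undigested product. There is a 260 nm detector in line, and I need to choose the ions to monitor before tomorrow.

A targeted run only sees what I ask for, so the precursor matters most. Protonated propargyladenosine is m/z 306.12, but that channel will probably be empty after a gel. The N3 adduct takes up water and opens to a formamide, 324.13, and then deformylates. My main precursor must be the resulting aminoimidazole, 296.13, which is 28 above adenosine.

I'll monitor all three in positive mode, choose fragments from product-ion scans and use the untreated digest to judge background. Keeping every channel is sensible because the pathway is inferred and the workup step that drives it is unknown. Should 306.12 persist, I'll compare its retention with N1, N6 and 2′-O standards.

I won't set the acquisition window from a UV peak. This product apparently absorbs weakly and may sit under guanosine, leaving reduced adenosine as the only visible clue.

The undigested portion should still click, so a biotin azide gel shift gives me an independent check. If methyl or allyl samples follow, I'll expect mixtures, since they convert incompletely.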